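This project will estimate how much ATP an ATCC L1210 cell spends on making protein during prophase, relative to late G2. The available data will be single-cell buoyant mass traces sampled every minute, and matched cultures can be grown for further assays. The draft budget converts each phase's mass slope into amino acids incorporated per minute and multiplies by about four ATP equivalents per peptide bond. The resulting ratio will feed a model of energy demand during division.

The budget will take its translation term from a direct assay. In this stock, peak mass accumulation around prophase exceeds the late G2 peak by about 15%, and swelling contributes. Converting that excess into peptide bonds would charge ribosomes for mass gain that can be removed without changing translation. Protein synthesis does rise in prophase, but that agreement does not validate the conversion.

1. We will prepare untreated cultures and cultures given the swelling inhibitor EIPA at 10 µM, added 1–4 hours before mitosis and maintained throughout. All will cycle freely, because mitotic arrest suppresses both mass accumulation and translation in these cells.

2. We will weigh cells about every minute in both conditions, timing mitotic entry with a marker independent of swelling. Volume measurements will confirm that swelling is suppressed, and G2 slopes will confirm that growth is preserved.

3. We will compare each cell's peak early mitotic rate with its peak late G2 rate. An average across mitosis would mix the rise with the metaphase slowdown. We expect EIPA to remove the rise.

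4. We will give matched cultures 10-minute O-propargyl-puromycin pulses and identify prophase and G2 cells. After background subtraction, we will calculate R = prophase signal / G2 signal for each condition, and confirm that EIPA leaves translation unchanged.

5. We will calculate prophase translation cost as the untreated R multiplied by the G2 translation cost, assuming the same cost per peptide bond in both phases. The requested ratio is then R itself.

6. We will keep the inhibited mass slope out of the ATP conversion as well. It loses the rise while translation remains high, so it could understate biosynthesis.

The energy model will receive R and its uncertainty as the relative cost of translation, while total and EIPA-sensitive mass gain will go in a separate table.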